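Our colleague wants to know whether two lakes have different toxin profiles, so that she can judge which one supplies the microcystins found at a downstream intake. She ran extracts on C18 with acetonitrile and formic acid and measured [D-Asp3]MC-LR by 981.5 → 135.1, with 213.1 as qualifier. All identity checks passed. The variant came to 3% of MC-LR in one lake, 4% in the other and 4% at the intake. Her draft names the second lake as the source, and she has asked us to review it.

A peak at 981.5 says that MC-LR is short of one methyl, but the 135.1 and 213.1 fragments do not say which. Isomers lacking an Adda backbone methyl (dmAdda) can accompany MC-LR, coelute with [D-Asp3]MC-LR and pass both retention and ion-ratio checks. At equal response, dmAdda amounting to 1% of MC-LR would account for her entire difference between the lakes. Its usual abundance is poorly known, so she needs to look in these extracts.

She should reinject all three sets, quantifying on 981.5 → 539.3 and qualifying on 375.2, after validating these weaker transitions and their quantitation limits. In dmAdda isomers those fragments move by 14 Da to 553.3 and 361.2, so she should record both, along with 585.3. Coincident peaks in these three channels reveal the interference. She must also confirm separation from [Dha7]MC-LR, which gives 539.3 and elutes with MC-LR.

Once concentrations from 539.3 and 375.2 agree against an authentic standard, she can recalculate the percentages. Until then, they describe summed isomers, and the source attribution should wait.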